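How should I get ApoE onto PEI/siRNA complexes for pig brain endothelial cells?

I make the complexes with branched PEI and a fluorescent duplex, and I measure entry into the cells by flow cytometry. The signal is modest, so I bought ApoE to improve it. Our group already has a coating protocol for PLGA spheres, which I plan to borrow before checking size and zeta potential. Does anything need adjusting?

If that protocol begins with polysorbate 80, delete that step. The surfactant anchors ApoE on solid spheres, but it can leave polyplexes entering cells no better than free siRNA. Your checks would miss this, since size and charge can stay normal and ApoE binding can even rise. Diluting the surfactant is no dependable fix, as low concentrations can destabilize PEI complexes.

Mix PEI into siRNA at about N/P 7 in 10 mM HEPES, pH 7.2. After 30 minutes, add ApoE to 12.5 µg/mL and leave it for an hour at room temperature. Give each well of a 24-well plate 50 pmol siRNA for 24 hours without serum, then quench external fluorescence with trypan blue before cytometry. Include free siRNA and an equal volume of uncoated complexes, and titrate the ApoE against uptake.

Expect only a slight improvement with PEI. A hydrophobic polymer should hold more protein and benefit more. The evidence is narrow and comes from glioma cells, so let those controls tell you whether it holds in pig endothelium.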